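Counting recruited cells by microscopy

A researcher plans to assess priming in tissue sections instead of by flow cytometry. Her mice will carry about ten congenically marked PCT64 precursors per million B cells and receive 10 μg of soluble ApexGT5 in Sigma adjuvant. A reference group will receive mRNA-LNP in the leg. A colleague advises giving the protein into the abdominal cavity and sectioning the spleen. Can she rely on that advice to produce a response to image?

Yes. With this trimer, dose, adjuvant and precursor frequency, intraperitoneal injection recruits the transferred cells into lasting splenic germinal centers and induces specific IgG. Injected into the leg to match the mRNA, the protein barely primes.

To see why the advice carries over to microscopy, consider how a count arises. Approximately,

donor germinal center cells counted = N × r × e × s,

where N is the number of precursors, r is the fraction recruited in the tissue examined, e is their net expansion, and s is the fraction sampled and detected.

The instrument affects only s. The transfer fixes N at a small value. The product r × e describes the biological response, which depends on delivery as well as on the protein. When muscle injection leaves that product near zero, better imaging cannot restore it. An almost empty section then looks the same whether the protein is inactive or was given by an unproductive route. To test the protein, she must use a route that supports priming and examine the organ where the response occurs.

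The procedure follows from those terms.

1. Verify the precursor frequency, because even intraperitoneal responses are poor at about one per million.
2. Dilute 10 μg of trimer in 100 μL of PBS, and mix with an equal volume of Sigma adjuvant for no less than 25 minutes.
3. Administer all 200 μL intraperitoneally, with adjuvant-only animals for background. Any intramuscular protein group serves as an additional route control.
4. Around day 13, stain spleen sections for the donor marker and germinal center markers. Sample several separated levels so that s is adequate.
5. Measure epitope-specific serum IgG, which does not depend on section sampling.

She should describe the mRNA comparison as one between complete regimens, and proceed with intraperitoneal protein and spleen sections.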